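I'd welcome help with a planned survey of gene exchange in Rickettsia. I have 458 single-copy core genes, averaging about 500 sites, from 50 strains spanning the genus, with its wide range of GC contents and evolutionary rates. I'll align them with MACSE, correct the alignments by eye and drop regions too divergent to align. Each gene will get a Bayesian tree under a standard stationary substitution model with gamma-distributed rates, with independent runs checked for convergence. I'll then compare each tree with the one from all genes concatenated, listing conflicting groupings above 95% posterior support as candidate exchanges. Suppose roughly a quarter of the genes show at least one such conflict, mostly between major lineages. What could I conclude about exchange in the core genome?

Let's start by imagining that all 458 genes share one history and asking how many we would flag anyway. Each tree has 47 internal branches, so every gene has many chances to conflict. With an adequate model, uninformative genes would mostly give weak support, and confident errors would be fairly uncommon.

But our model assumes one equilibrium base composition and the same pattern of site rates in every lineage. Here, unrelated AT-rich or fast-evolving lineages can acquire the same bases independently, which the model reads as shared ancestry. With only 500 sites, a few such coincidences can outweigh the true signal on a short, deep branch and push a wrong grouping past 95%. Gamma rates and alignment trimming don't remove this bias, and converged runs can agree on it.

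Could that be large enough? We need only one false grouping in every fourth gene, roughly half a percent of all branches examined. That is quite plausible, and conflicts between major lineages are just where we would expect them. The concatenated reference could share some of the bias too.

So we could conclude that gene trees disagree under this model, but not that a quarter of core genes were exchanged. Much of the conflict is likely to be reconstruction error. To measure that background, we should simulate genes on one tree with lineage-specific composition and rates, then run the same pipeline. We can also build artificial genes from sites scattered across the concatenation. If these conflict about as often, the tally provides no evidence of exchange. Convincing candidates should survive amino acid or composition-aware analysis, ideally with neighboring genes supporting the same donor.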